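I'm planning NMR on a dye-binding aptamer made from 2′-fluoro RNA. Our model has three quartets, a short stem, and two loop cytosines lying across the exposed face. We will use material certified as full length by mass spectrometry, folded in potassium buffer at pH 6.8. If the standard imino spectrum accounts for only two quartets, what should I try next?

A truncated strand would be most people's first thought, but the mass certification covers that. I would look at what touches the quartets, since one face carries groups whose protonation can change. Nuclei beside such groups experience two magnetic environments. If these alternate too quickly to give separate lines and too slowly to give a sharp average, you may see nothing at all.

Should your cytosines pair, the quartet beneath them would be the one at risk. The count would fall short by four protons, and you might discard a correct model.

A C•C cap can conceal an entire quartet near neutral pH in DNA, probably by exchanging between protonated and neutral states. The evidence comes from a single fold, so your material may have a different window or none. Resist spending the next session on low temperatures, which may not slow the loop enough. Keep the sample folded and record at 25 °C at pH 6.5, 5.8, 5.0 and 4.5, adding 7.2 and 8.3 for comparison. Don't heat it between points, and make sure that the aromatic pattern survives. Integrate only the Hoogsteen iminos, leaving out the stem. If a quartet is hidden in this way, its four protons should emerge, most likely on the acidic side, and that is where to count.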